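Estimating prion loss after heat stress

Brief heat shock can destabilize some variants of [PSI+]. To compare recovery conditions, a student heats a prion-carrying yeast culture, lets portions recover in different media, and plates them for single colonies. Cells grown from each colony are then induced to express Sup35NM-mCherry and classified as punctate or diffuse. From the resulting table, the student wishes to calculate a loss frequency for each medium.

The customary calculation divides diffuse colonies by all colonies scored, but here the numerator includes colonies that never lost the prion. Sup35NM-mCherry is mostly diffuse in [PSI+] yeast, so even a stable prion can appear to have been largely eliminated. Soluble, fluorescent cleavage products are the probable cause, although this is unproven. Subtracting an unheated baseline cannot identify which colonies were misread.

The colonies must be classified afresh with Sup35NM-GFP or Sup35NM-TagRFP-T. Process the unheated [PSI+] strain and a [psi-][pin-] strain in parallel with the chosen reporter, ending induction as soon as the former shows definite foci. If those foci fail to appear, calculate nothing from that batch.

Otherwise, compare each colony's share of punctate cells with the two references, noting rings and rods apart as signs of new aggregation. Verify apparent losses by the absence of SDS-resistant Sup35 on a semi-denaturing agarose gel. For each medium, the loss frequency is then the number of verified [psi-] colonies divided by the number whose status was determined.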